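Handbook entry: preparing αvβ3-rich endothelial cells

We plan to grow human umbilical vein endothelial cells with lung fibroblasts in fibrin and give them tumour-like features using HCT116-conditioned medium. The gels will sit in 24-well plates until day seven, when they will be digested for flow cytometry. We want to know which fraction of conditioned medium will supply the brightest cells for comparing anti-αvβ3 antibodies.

The signal comes from antibody bound to endothelial αvβ3, which rises in plates as the conditioned fraction increases. Chasing that signal causes trouble in perfused chips, where, on qualitative evidence, one-half or more gives extreme vessel shapes and unreliable flow. These gels go straight from wells to digestion. Nothing has to pass through a lumen, so an ordinary titration is appropriate.

1. Prepare replicate wells with zero, one-third, one-half and two-thirds conditioned medium. Expect the signal to nearly triple at one-third and climb beyond that, which makes the higher doses worth including.
2. Keep final supplement concentrations and feeding times the same throughout, so that they cannot explain differences between doses.
3. Digest and stain all gels identically, because handling can alter surface staining.
4. Gate on live, single, CD31-positive cells, so that fibroblasts and dead cells do not distort the result.
5. Compare background-corrected median fluorescence, which is little affected by a few very bright events.

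Use the fraction that gives the brightest viable endothelial cells, even if it is two-thirds.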